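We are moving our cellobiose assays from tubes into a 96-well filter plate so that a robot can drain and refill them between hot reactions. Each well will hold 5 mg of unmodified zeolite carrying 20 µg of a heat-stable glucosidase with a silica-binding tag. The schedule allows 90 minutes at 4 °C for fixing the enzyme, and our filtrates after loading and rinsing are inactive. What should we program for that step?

Most people would dispense about 0.5% glutaraldehyde to spare the enzyme, but in a brief, chilled step this can leave around half of it able to detach. Your filter retains zeolite and lets free enzyme through. Because the mineral offers no amines, only a network between proteins makes the reversible attachment permanent.

Program 10% instead. Give each well 40 µL of 25% stock and 60 µL of 50 mM phosphate, ph 6. Seal, mix for 90 minutes at 4 °C, and rinse three times with 500 µL, in portions if necessary.

Inactive rinses prove little, since the tag withstands them unaided. Challenge treated and untreated wells with three five-minute soaks in 1 M betaine, pH 6, at room temperature. Assay the starting material, filtrates and solids. Active filtrates from treated wells mean insufficient crosslinking, while a reduced total suggests damage or poor diffusion.

This dose is not a proven optimum, so use spare wells to span 0.5% to 10%. Keep the lowest that prevents release and preserves activity, and check mixing, because the particles will clump.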